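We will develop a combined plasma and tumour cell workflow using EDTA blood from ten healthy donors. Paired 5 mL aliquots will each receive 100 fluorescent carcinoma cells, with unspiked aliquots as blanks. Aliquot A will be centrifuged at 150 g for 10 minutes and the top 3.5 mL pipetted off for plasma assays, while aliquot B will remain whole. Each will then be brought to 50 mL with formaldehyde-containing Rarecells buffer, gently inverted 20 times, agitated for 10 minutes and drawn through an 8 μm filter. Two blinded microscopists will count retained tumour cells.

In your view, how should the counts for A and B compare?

The comparison depends on where your tumour cells sit after the spin and how far down the pipette reaches. Filtration of this kind was designed for whole blood, so it relies on the entire nucleated cell population still being present. Taking plasma first preserves that only if you leave the buffy coat behind.

At a typical haematocrit of 40–45%, 5 mL of blood contains only about 2.75–3 mL of plasma. A gentle 150 g spin packs red cells loosely, so the accessible upper layer will be smaller, roughly 1.5–2.5 mL. Carcinoma cells are less dense than red cells and should collect mainly around the interface with the leukocytes. Removing 3.5 mL therefore takes the plasma, the interface and roughly a millilitre or more of the red cell layer. Even with perfect packing, you would need a haematocrit below 30% to avoid this, which healthy donors won't have.

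Some tumour cells may be trapped deeper among the red cells, but nearly all would have to reach the bottom 1.5 mL for the counts to match, and that is unlikely.

I expect A to give far fewer cells than B, possibly only a handful, while B should recover most of the 100 and the blanks should show none. The missing cells will be in your plasma fraction, along with leukocytes and red cells that could compromise those assays. Set the withdrawal by each tube's visible interface, stopping about 5 mm above it, then respin that plasma and return any pellet to the filtration sample. With that change, A should come close to B.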